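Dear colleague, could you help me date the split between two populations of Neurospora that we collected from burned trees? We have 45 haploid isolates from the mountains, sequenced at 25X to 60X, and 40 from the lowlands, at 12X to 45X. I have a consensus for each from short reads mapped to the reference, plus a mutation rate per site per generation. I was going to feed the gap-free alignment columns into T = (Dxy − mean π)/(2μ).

Your date depends on a subtraction that modest biases can upset. Shallow isolates will depress lowland π and Dxy. Requiring gap-free columns across 85 genomes could then remove most variation, because variable sites fail most often. I suggest this plan.

1. Mask doubtful calls in each isolate. Compute pairwise differences over all sites called in both isolates, counting invariant sites.
2. Plot depth against distance to the reference and to a fixed panel equally related to both populations. Retain isolates beyond the point where distance stops climbing, and allow missing calls. This is the decisive step.
3. Calculate both π values and Dxy from those isolates, checking the effect of excluding admixed tracts or inversions. Reserve shallower isolates for depth-matched diversity ratios, which cannot go into your formula.
4. If the leftover depth effect rivals Dxy − mean π, rescale distances by f(standard depth)/f(observed depth), using your fitted curve f.

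Then calculate T in generations. Treat it as approximate, since even deep genomes miss differences, and the formula assumes no gene flow and ancestral diversity like today's.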